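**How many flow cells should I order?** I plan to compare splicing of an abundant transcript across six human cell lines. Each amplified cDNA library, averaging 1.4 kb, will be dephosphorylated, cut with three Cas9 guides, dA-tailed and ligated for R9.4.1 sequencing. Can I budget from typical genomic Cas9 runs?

**Best answer:** Your budget assumes that one treatment makes a huge background inert. Disabled things often keep some capacity, which the right conditions expose. One weakened Toxoplasma strain cannot grow in culture without added uracil, yet multiplies in immunodeficient mice, probably on traces of it.

Your short molecules supply enormous numbers of ends, whose 3′ hydroxyls survive phosphatase and apparently still accept adapters. Expect over half the pores to show adapter, leaving you short of reads.

Dephosphorylation alone won't do, so first block those ends with terminal transferase and 0.1 mM ddGTP for two hours at 37 °C, which nearly eliminates the problem. After cutting, digest Cas9 with thermolabile protease and heat-inactivate it. Freeing the shielded ends gives about fourfold more data. Run one library this way, and order according to its yield.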